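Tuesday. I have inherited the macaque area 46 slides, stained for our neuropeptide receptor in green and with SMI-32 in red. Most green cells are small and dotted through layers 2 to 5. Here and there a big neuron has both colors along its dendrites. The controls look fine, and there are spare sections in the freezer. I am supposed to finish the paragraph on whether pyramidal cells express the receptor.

I should write "large SMI-32-positive neurons of undetermined type" until I have checked their shape and run neurogranin. Even "putatively pyramidal" says too much. SMI-32 also stains some big multipolar cells, probably interneurons, and a receptor restricted to interneurons would pick out exactly those. Our controls cannot help, since both signals would be real.

First I'll see whether the obvious pyramids are green. If they aren't, and the small cells are multipolar, my suspicion grows. Then I'll follow each double-labeled dendrite home through a confocal stack. I need a pyramidal soma with one dominant dendrite heading for the pia. Several similar radiating dendrites mean multipolar, and loose fragments stay unclassified.

The spare area 46 sections get receptor plus neurogranin, with our receptor antibody and protocol unchanged. If a host clash forces a swap, I must confirm that the big cells still show.

Pyramidal shape with overlap earns "pyramidal." Multipolar shape without overlap earns "probably interneurons," and disagreement stays unresolved. I'll try GAD67 and parvalbumin too, remembering that "GABAergic" needs direct labeling and a GAD67-negative soma decides nothing.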